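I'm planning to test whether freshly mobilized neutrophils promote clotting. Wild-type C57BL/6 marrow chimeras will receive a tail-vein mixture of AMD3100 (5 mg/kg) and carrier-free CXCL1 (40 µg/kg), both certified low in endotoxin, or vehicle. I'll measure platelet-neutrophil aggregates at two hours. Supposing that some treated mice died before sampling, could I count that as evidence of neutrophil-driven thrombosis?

Most people would ask about endotoxin in the recombinant protein, but your certificates cover that. I'm more concerned that two compounds are delivered in one stroke. Drugs can be dangerous in company while benign alone, and a death doesn't reveal which of their actions was responsible.

You would be scoring a possible reaction to your mixture as a clotting event, inflating the effect and leaving only survivors to measure.

These doses, injected simultaneously, can kill ordinary mice rapidly. The cause is unknown, so you couldn't call it thrombosis or blame neutrophils. Not every lab gets the same result, which is why you should check tolerance in a few mice first. Inject AMD3100, allow 20 minutes, and only then inject CXCL1. That sequence has been tolerated and raises neutrophils roughly additively, some 10- to 14-fold. Watch without interruption afterwards, with humane endpoints fixed, and halt if there's distress. If they stay well, measure aggregates against controls given two identically timed vehicle injections.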